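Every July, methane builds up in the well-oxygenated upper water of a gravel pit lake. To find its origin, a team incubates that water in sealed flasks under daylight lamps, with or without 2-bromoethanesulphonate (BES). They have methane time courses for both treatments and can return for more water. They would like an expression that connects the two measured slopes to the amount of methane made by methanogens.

Begin with an untreated flask. Let M be production by methanogens, P production by other routes, and O oxidation. Its slope is:

Rcontrol = M + P − O

BES inhibits a fraction e of M. It can also raise net production through other processes by an amount S, so:

RBES = (1 − e)M + P − O + S

Subtracting gives:

Rcontrol − RBES = eM − S

Rearranging gives:

M = (Rcontrol − RBES + S) / e

The familiar subtraction thus assumes e = 1 and S = 0. Failure of either assumption makes it underestimate M, and S can be many times the whole control rate. With equal slopes, M = S/e. Because S is unknown, even verified inhibition leaves no upper bound. This cancellation is a deduction, so the team must test their own water.

1. Seek independent evidence about M. Assay methanogen mcrA and 16S rRNA genes and transcripts initially and finally, above all in untreated flasks. Absence at adequate detection limits supports a small M. Expression with a decline under BES supports a positive M of undetermined size.

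2. Probe S by running both treatments in light and darkness, adding high light at about 500 µmol photons per square metre per second. Similar rises under BES and high light suggest phototrophs, although light also inhibits oxidation. Sterile-filtered water with and without BES checks for abiotic production.

3. Sacrifice triplicates several times within the first day, tracking oxygen. Use two-sided slope tests, since eM − S can take either sign.

4. Normalize transcripts to recA and compare phnJ for methylphosphonate cleavage, pmoA for oxidation, and the pigment synthesis reductases DPOR and COR. Rising DPOR and COR warn that BES affects other organisms, though their link to methane is only correlational.

5. Repeat on other dates, because S is not constant.

Without independent evidence, the slopes yield only the net BES effect.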